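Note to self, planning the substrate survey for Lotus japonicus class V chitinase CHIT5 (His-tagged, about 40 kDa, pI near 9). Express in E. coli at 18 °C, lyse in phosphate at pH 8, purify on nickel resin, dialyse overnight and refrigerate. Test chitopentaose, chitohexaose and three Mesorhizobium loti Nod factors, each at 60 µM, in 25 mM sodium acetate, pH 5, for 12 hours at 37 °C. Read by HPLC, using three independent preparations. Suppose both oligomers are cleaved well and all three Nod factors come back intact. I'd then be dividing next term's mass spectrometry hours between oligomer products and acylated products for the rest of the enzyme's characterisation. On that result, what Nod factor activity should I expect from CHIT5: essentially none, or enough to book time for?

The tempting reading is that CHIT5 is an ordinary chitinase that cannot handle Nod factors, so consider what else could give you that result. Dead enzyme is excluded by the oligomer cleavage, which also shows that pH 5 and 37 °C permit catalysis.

Does permitting catalysis on one substrate mean permitting it on another? An acylated, decorated Nod factor must fit the cleft differently from a plain oligomer, and may be cleaved far more slowly. Conditions that weaken the enzyme could then erase one signal while sparing the other. Your three preparations share the same handling and buffer, so their agreement cannot exclude this.

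That makes a false negative possible, which is as far as argument goes. It has been found only by experiment that a basic class V chitinase can cleave oligomers yet appear inert on Nod factors after routine purification and assay at pH 5, then cleave them when handled and assayed near neutrality. Which change matters is unsettled, and the precedent is narrow.

CHIT5 may well have enough activity, so provisionally keep hours for acylated products and retest before dividing them. Extract and elute at pH 7.5, immediately add an equal volume of glycerol, and bring the mixture to pH 7 with acetate buffer. Skip dialysis and dilute the fresh enzyme to about 0.25 µg/mL in 25 mM potassium phosphate, pH 7. Incubate with 60 µM Nod factor for twelve hours at 37 °C, beside an empty-vector preparation.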